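# Vesicle rupture in glycerol-free double emulsions

When you make giant unilamellar vesicles from double emulsions with the customary 5% poloxamer 188 but no glycerol, you can lose nearly the whole batch. With roughly 16 µm water/octanol/water droplets made with DOPC/DOPG, almost all rupture as the octanol separates (dewets) when outer poloxamer is raised to 5% after droplet formation. Oil still detaches, so separation alone can be mistaken for success. Results differ between labs, however, for unknown reasons: another glycerol-free DOPC/DOPG recipe routinely gives intact vesicles at 5%, though its yield is uncertain.

In the 16 µm system, the high poloxamer level is probably responsible. One possible explanation is that interfacial tension gradients tear the forming membrane. Another is that adding concentrated poloxamer downstream shocks droplets that have already formed.

Check your own setup first. Make small dye-filled, membrane-labeled, glycerol-free batches at your usual level and at 0.1% w/v, adding poloxamer the same way in both. Count oil-free and oil-capped vesicles separately, as both can retain dye. Few vesicles, free oil drops and a bright background together mean rupture. Rupture in both batches points elsewhere, such as osmotic balance or handling.

If only the high level ruptures, use 0.1% poloxamer with 0.5 M glucose outside and 0.02% with 0.5 M sucrose inside, both at pH 7.6, with no downstream addition. This changes both dose and delivery, so copy the whole working recipe before varying its parts. Use 25 mg/mL 2:1 DOPG:DOPC in octanol, a droplet diameter 1.2 times the dewetting channel's height, flow near 1 mm/s and about 30 seconds in the channel. Under these salt-free conditions, intact vesicles form within seconds.

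At 0.1%, dewetting can stall instead, leaving oil caps for days. In this system without salt, slower confined flow, more lipid or a larger share of negatively charged DOPG helps it finish. If caps remain, centrifuge at 2,000 × g for one minute, which rescues some samples with a slightly wider spread of sizes.

Here, even spinning does not rescue 5 mg/mL lipid or DOPC/DOPG in HEPES-buffered 100 mM NaCl. In buffered 100 mM KCl, spinning works for a POPC/cholesterol/anionic lipid mixture once DPPC replaces 60% of the POPC. Surfactant-free setups, however, can make mostly larger POPC-based vesicles at 5 mg/mL, even in salt without DPPC. Don't assume that these settings and limits carry over to other devices, lipids or droplet sizes.

The usual 5% still works in recipes containing glycerol. Keep any recipe that already gives enough intact, oil-free vesicles, and switch to the 0.1% recipe if vesicles rupture only at the high level.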